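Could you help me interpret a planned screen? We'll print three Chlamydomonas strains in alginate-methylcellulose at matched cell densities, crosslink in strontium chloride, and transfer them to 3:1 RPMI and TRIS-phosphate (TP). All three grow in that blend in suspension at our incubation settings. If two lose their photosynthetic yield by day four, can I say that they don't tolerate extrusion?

Unequal loading is what most reviewers would query, but you are matching densities. What your suspension cultures never experience, besides the nozzle and gel, is arriving in a foreign medium fresh from a hardening bath. Tolerating a liquid and surviving that entry into it are separate matters, and a late decline doesn't reveal which step did the harm. You might blame extrusion for losses at the strontium-to-blend change, and reject two printable strains.

I suspect this because printed Scenedesmus can die slowly after that change, whereas a five-minute soak in TP protects it. A brief rinse does little. The mechanism is unknown, and Chlamydomonas may differ, so compare unsoaked, soaked and TP-only prints of each strain on days one, four and seven. Healthy soaked prints would clear the nozzle of blame. To prepare them, submerge them completely in TP as soon as the strontium comes off, and wait the full five minutes before changing to the blend.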